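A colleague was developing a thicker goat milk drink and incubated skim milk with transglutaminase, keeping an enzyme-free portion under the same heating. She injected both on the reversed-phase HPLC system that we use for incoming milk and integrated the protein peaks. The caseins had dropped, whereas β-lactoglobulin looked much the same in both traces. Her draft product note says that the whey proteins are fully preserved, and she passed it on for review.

The traces cannot support that claim. Cross-linked products probably elute beneath the whey peaks, which can therefore hold steady or grow while monomers disappear. Casein is so abundant that a little overlap could conceal a real loss.

She should run milk given 0, 1, 2 and 3 U/g protein, all heated identically, on non-reducing SDS-PAGE with milk protein standards. Whey monomer bands that fade with dose indicate modification, and calibrated densitometry would give its extent. Her process may indeed spare these proteins, but for now the note should read "preservation unconfirmed".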